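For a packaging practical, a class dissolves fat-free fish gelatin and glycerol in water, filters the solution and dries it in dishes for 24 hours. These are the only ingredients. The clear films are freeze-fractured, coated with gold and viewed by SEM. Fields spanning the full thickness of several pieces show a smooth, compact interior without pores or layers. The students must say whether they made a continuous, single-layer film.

**When can a fracture without visible layers give a false impression?** It can do so when a film has dried slowly from a wax emulsion. Some wax may move to the top and bottom while the remainder stays inside as globules. Because SEM of a coated fracture mainly displays relief, the waxy and protein-rich regions may look like one material. Such films call for lipid-stained optical sections and inspection of both faces.

**Does that concern apply to these films?** It does not, because the recipe contains no lipid. Gelatin and glycerol were dissolved together in water, so there were no wax droplets to cream or collect at a surface. The long drying time does not change that, and a fat-soluble dye would have no lipid phase to locate.

**What should the students report?** They should accept the ordinary reading and write, "The films were continuous and compact, with no pores or separate layers visible at the magnification used." Representative images with scale bars and the preparation conditions complete the answer.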